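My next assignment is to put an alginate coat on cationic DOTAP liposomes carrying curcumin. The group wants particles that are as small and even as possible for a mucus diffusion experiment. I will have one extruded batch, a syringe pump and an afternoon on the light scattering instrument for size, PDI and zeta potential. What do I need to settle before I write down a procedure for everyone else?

The customary approach is to drip the liposomes in, compare a couple of gentle pump speeds and stop when they agree, but that agreement could mislead me. With Eudragit S100 and DPPC, cholesterol and stearylamine liposomes containing glycocholate, 5 to 50 µL/s all look similar, whereas 250 µL/s gives smaller, more uniform particles. My polymer and lipids are different, so I take that as a reason to test fast addition.

I'll size the bare liposomes, dilute them and split the batch. Portions will go into rapidly stirred excess alginate at 10 µL/s, at 250 µL/s or in one swift push, each in triplicate. What counts is how far size and PDI rise above the bare values. Zeta potential will only tell me that coating occurred.

I shouldn't assume that the 2.5 mg/mL used for S100 suits alginate, as it may be too high. Too little polymer also causes trouble, so persistent clumps mean testing concentrations in both directions. I'll book all nine coatings and leave speed unspecified only if both fast methods bring no improvement.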